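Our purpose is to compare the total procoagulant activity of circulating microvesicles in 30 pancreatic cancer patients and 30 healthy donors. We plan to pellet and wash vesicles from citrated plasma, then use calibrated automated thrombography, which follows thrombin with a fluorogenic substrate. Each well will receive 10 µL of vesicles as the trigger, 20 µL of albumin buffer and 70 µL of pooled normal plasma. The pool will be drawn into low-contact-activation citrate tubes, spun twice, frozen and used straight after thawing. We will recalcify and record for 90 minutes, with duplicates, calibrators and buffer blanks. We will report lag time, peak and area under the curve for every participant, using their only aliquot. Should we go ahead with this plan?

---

With vesicles as the only trigger, each well depends on them both to start coagulation and to supply the membrane on which it proceeds. Their tissue factor and phosphatidylserine will therefore be mixed in one readout, but that suits a question about total activity. Adding synthetic phospholipid would hide part of what is being compared.

Background from the pool also seems well controlled. Two spins remove most platelets before freezing can fragment them, the tubes limit factor XII activation, and prompt use leaves little time for it to build up. Buffer blanks will reveal what remains, while calibrators correct for plasma colour and substrate consumption.

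That quiet background makes me wonder whether every sample will start the reaction at all. Healthy donors' vesicles carry very little active tissue factor, as do those of some cancer patients, and 10 µL is diluted roughly twelvefold once the calcium and substrate are added. Meanwhile, the 70 µL of normal plasma brings tissue factor pathway inhibitor, which shuts down initiation, and antithrombin, which removes the first traces of thrombin. Generation consequently has a threshold. With little contact activation to help, weak samples could remain flat or rise too late to finish. Ninety minutes accommodates slow reactions, but cannot rescue those that are extinguished. A flat trace has no lag time, and an unfinished one has no complete area. Those losses would fall mainly among controls, distorting the comparison, and duplicates would merely fail together while consuming the only aliquot.

I would hold the participants' samples for now, because I think unquantifiable curves are a substantial risk, though not a certainty. I would first run this exact mixture with vesicles from a few spare healthy donations, with and without a neutralizing antibody against tissue factor pathway inhibitor in the buffer. If untreated wells reliably give complete curves distinct from blanks, proceed unchanged. If only antibody-treated wells do, use it throughout and report activity as measured with that inhibitor blocked.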